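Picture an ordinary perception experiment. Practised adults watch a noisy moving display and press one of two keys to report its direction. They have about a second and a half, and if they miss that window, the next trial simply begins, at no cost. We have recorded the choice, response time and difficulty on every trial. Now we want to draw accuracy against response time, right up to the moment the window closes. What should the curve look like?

You might take a fixed-bound diffusion model with drift variability and cut off its tail. That curve flattens above chance and can finish about 20 percentage points too high. People learn the window and, even without a penalty, appear to demand less evidence as it runs out. Their last answers rest on almost nothing.

So draw an early peak, then a gradual fall to roughly 50% at the deadline, with very few omissions. Easy conditions fall further, because they end in about the same place.

Laboratories disagree about this, so test it. Count omissions, then fit each person's trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where p is the probability correct and RT is response time. Keep b1 ≥ 0 and grid-search a for the smallest squared error. Evaluate at the deadline and report a group confidence interval. You need a steep decline, a near-chance endpoint and rare omissions together, since variable drift also produces a decline. Don't assume this endpoint for unfamiliar, subsecond, very generous or frequently missed deadlines.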